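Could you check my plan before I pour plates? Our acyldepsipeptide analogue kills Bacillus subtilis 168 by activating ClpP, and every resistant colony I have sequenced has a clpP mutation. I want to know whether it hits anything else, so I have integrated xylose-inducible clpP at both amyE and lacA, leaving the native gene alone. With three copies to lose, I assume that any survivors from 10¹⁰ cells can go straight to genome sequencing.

Budget for the parent's resistance frequency, which at 10⁻⁶ would mean 10,000 colonies. One missense mutation can suffice, because subunits that assemble badly can trap normal ClpP in inactive complexes. The drug also induces native clpP, which can swamp your inserts.

First, immunoblot both strains with and without xylose, each with and without drug, to estimate each locus's share. Then pilot both at 10⁷ to 10⁸ cells per plate. Provisionally attribute high resistance to the most expressed copy and intermediate resistance to weaker ones. Sequence each copy and promoter separately before ordering any genomes.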